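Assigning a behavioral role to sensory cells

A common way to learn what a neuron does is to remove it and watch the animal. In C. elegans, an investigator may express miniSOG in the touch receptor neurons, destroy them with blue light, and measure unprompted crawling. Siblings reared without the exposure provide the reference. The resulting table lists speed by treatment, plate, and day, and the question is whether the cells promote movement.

This design assumes that the tool is harmless until activated. However, miniSOG in touch neurons can depress locomotion in animals kept dark. Two equally slow groups may then suggest, wrongly, that the cells contribute nothing. Greater replication only makes the biased estimate more precise.

The essential safeguard is a transgene-free reference of the same genetic background. Assay hermaphrodites on food, since touch-insensitive males remain active and the deficit fades away from the lawn. Let shielded plates rest for 30 minutes before a 15-minute recording, and include a mec-4 loss-of-function mutant to demonstrate sensitivity. Then estimate the following, with uncertainty that incorporates plate and day:

Transgene effect = mean speed of dark carriers − mean speed of dark noncarriers.

A clearly negative value marks a compromised control and calls for another line. A value tightly bounded near zero validates the sibling comparison, provided that illumination leaves noncarriers unaffected.

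The defect has not appeared uniformly across laboratories, and its mechanism is unknown. Investigators should therefore establish the baseline of each strain they use.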